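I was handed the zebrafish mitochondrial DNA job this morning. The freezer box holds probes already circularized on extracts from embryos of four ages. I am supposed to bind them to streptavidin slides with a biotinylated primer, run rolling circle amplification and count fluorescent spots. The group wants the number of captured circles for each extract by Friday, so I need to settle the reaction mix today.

I need each circle to show up exactly once. With buffer alone, the products will spread across the glass as weak, lumpy smears, so I would lose some and count others twice. I will therefore amplify in 15% PEG 4000, replacing 15 µl of water with 50% stock in every 50 µl. That should give me roughly one bright, round spot for each captured circle. It has to be there during synthesis, but I can wash it out afterward. I will skip compaction oligonucleotides, since they would leave me far fewer spots.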